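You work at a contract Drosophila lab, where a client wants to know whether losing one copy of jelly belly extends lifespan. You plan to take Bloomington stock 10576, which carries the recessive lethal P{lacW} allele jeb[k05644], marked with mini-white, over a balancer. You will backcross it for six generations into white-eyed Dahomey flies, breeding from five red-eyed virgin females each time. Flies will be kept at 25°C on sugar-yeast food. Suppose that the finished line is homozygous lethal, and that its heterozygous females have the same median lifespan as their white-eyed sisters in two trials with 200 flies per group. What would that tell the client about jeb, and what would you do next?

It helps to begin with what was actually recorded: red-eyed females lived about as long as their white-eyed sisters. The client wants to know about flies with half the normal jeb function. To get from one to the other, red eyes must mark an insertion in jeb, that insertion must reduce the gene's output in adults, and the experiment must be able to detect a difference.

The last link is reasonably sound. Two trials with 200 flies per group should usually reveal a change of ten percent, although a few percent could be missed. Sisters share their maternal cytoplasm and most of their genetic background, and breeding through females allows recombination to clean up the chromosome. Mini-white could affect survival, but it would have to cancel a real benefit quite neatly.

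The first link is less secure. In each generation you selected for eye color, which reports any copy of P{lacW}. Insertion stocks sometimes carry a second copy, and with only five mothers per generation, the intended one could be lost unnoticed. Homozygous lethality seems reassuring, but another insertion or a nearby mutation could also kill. The assumption so far is that red is the color the jeb insertion produces. Is there any reason it should be? Mini-white expression varies with insertion site, and the stock's eyes would show the sum of all its copies. Once backcrossing separates those copies, picking red females favors the strongest, whichever gene it occupies.

That argument exposes a bias but cannot give its direction. Only breeding this stock out reveals that the jeb insertion gives orange eyes and that a second lethal insertion can supply the red. The record is slim, so let PCR with one primer in the element and one in jeb identify your flies. It also settles the first link before you spend effort on the second, adult expression, where a true heterozygote may be down by only about a quarter.

Tell the client that jeb has probably not been tested, because selecting red eyes likely discarded the allele. Return to the original stock, separate every eye shade, and backcross the junction-positive line. Genotype it once more at the end, then repeat the lifespan comparison with white-eyed sisters.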